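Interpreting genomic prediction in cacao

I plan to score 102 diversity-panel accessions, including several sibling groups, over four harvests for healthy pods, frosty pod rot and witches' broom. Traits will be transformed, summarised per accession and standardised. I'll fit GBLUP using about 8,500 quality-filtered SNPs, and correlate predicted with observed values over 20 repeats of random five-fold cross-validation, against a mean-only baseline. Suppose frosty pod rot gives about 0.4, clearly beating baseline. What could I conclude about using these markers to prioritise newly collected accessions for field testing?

I first need to ask whether a held-out accession resembles a newly collected one. With random folds, most members of a sibling group will have siblings in the training set. GBLUP predicts through genomic relationships, so it can score well by recovering family averages. Cacao also has strongly differentiated ancestry groups, and any differences in frosty pod rot among them will be predicted too. That is real predictive information, but a new accession benefits only if its family or population is represented.

Could this account for much of 0.4? That correlation corresponds to roughly 16% of the observed variance, so family and ancestry differences explaining around a fifth to a quarter of the variance could produce it with almost no ability to rank trees within groups. That seems entirely plausible here. A mean-only baseline knows nothing about groups, so beating it doesn't resolve this, and all 20 repeats share the same advantage.

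I also wonder about precision. With 102 accessions, a rough 95% interval is 0.2 to 0.55, and relatedness may widen it. That leaves evidence of a signal, although the spread across repeats will understate the uncertainty because they reuse the same trees.

I would conclude that the markers moderately predict frosty pod rot within this panel and may help with its close relatives. For unrelated new collections I'd expect less than 0.4, possibly near zero for unrepresented populations. Before prioritising them, I'd hold out whole sibling groups and genomic clusters, compare GBLUP with a model using only family or ancestry principal components, and examine prediction within groups. I'd then genotype the newcomers and use the validation that best matches their relatedness to the panel. Until that supports selection, I'd choose unfamiliar material for diversity and wouldn't exclude it from field testing on a poor prediction.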